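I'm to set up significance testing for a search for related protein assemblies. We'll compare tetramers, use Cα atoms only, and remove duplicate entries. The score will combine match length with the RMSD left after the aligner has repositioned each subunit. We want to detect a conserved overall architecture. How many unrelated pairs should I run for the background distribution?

Before choosing a sample size, I notice that the statistic is computed after the components have been rearranged. A fit with that much latitude flatters false matches along with true ones, and more sampling only describes their overlap more precisely.

Single domains suffer from this when their fragments are bent into place. I suspect that tetramers will too: similar subunits packed differently could score like a conserved assembly, leaving me with false hits or a threshold too strict for real ones.

I'll settle the score first, keeping the aligner's residue correspondences but dropping its subunit moves. RMSD will come from one rigid fit of the untouched tetramers, with every match included. A labelled pilot set containing differently packed decoys should show whether this rejects more negatives at 90% sensitivity. If so, I'll build the background from rigid scores, check its shape before assuming normality, and add pairs until the cutoff is stable on resampling.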